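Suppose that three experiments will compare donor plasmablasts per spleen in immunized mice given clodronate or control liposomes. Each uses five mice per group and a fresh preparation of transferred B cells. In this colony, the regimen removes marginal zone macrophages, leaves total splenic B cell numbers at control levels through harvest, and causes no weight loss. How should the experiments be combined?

Before pooling, ask whether the difference between groups contains anything besides the intended effect, since a treatment that disturbs two inputs to a measurement has both blamed on one. Clodronate can reduce the overall B cell population, making general loss resemble poor priming and calling for normalization to total B cells. Reports conflict, so this must be checked for each regimen.

Here the answer is already given. The fold change in a subset's count equals the fold change in total B cells multiplied by the fold change in its frequency. With the first factor equal to one, counts and frequencies tell the same story.

Use the absolute counts as planned. Log-transform them, compare treatments with experiment as a blocking factor, and plot one point per mouse.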